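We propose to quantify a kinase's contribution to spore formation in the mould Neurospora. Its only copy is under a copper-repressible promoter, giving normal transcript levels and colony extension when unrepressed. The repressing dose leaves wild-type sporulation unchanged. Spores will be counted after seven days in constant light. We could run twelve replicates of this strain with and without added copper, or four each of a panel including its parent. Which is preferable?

Copper toxicity will occur to most reviewers, but your dose spares wild-type sporulation. My concern is that the first design has no unmodified reference. Alterations made to create a control can mimic the effect being sought and cancel it. Fluorescent tension sensors shortened so that they bear no force can read as more stretched than intact ones, possibly because shortening changes their shape.

Your promoter exchange could similarly depress sporulation before any copper is added. Twelve replicates would then give a precise underestimate of the kinase's role.

I recommend the panel. An unrepressed promoter-replacement strain can be partly defective despite normal transcript and growth. The evidence is thin and comes from another fungus, so test it directly. Include the parent, the conditional strain, and that strain with the kinase gene restored under its native promoter and terminator. Count spores from each with and without added copper. If the unrepressed strain falls short and the restored copy rescues it, report repressed yield relative to wild type as the total effect.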